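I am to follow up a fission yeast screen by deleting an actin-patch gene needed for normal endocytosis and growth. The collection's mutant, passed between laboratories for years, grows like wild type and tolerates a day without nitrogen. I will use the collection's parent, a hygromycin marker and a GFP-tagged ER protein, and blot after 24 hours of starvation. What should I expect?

A background mismatch is the obvious worry, but I am using the same parent. What bothers me more is that my forecast rests on a strain that ought to be handicapped and has had years to reproduce.

Whenever a costly change is propagated, the least affected cells gain ground, and the cost seems to shrink. Something similar probably happens after a gene editor is delivered with a toxic reagent: the edited cells, having taken the biggest dose, are outgrown by their neighbours.

Here the cost is the deletion, and the winners would be cells with a compensating mutation. Mine will start without one. So I expect them to be sicker, and a weak GFP cleavage band could reflect death when I would be crediting it to autophagy.

In budding yeast, fresh end3Δ cells die extensively during 16 hours in rapamycin, although a collection strain, probably suppressed, survives. For fission yeast this is only a suspicion. I will spot new knockouts beside the collection strain and parent at 25 and 36°C, and count dead cells early and late in starvation. If only the new ones suffer, I will plan from them: deplete the protein with a degron just before starvation, confirm its loss, and image an early autophagy step within a few hours, alongside vehicle and untagged controls.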